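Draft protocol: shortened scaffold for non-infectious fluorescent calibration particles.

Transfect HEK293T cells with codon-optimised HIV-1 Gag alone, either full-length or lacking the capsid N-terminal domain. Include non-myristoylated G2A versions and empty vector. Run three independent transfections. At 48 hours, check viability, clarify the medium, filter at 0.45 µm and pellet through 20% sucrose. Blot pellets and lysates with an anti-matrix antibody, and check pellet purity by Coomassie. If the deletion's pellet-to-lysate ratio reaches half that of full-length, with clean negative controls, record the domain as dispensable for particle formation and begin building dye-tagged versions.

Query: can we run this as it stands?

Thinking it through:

Gag alone gives non-infectious particles, and much of its assembly machinery lies in the capsid C-terminal domain, the spacer and nucleocapsid, so release of your deletion is plausible. The anti-matrix antibody should recognise both constructs. Viability checks and the sucrose cushion make leakage of soluble protein a small concern, and the ratio helps allow for unequal expression.

But what else are these cells releasing over 48 hours? HEK293T cells continually shed vesicles, many of which pass a 0.45 µm filter and pellet through 20% sucrose. A myristoylated protein that accumulates on membranes can leave in those vesicles, and may promote their shedding, without building a regular shell. The deletion could therefore give a strong pellet signal from membrane fragments carrying disordered Gag patches.

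Would the controls expose that? Empty vector produces vesicles but no matrix epitope. G2A loses membrane binding, so it should be depleted from both vesicles and assembled particles. Both could look clean under either explanation. Coomassie can show that Gag is abundant in the pellet, which would argue against trace contamination, but it cannot show how that Gag is organised. Even genuine budding could yield irregular sizes and variable copy numbers, because the deleted domain contributes contacts to the immature lattice. For a calibration particle, that would defeat the purpose.

So you can run the transfections, but I would change the decision rule. I am confident that the ratio alone cannot establish particle formation, although I cannot say how abnormal this deletion will be. Before building tagged versions, examine the deletion and full-length preparations by electron microscopy, preferably cryo-EM, with empty-vector material for comparison. Require a Gag shell beneath the membrane and a size distribution acceptable for calibration. Until then, record only that the domain is dispensable for release of pelletable Gag.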